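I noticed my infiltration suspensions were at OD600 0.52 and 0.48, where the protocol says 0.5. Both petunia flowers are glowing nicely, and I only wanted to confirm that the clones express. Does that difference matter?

No, that difference doesn't matter. Both readings are within 4% of the target, which is about the ordinary error of diluting and measuring a suspension, and infiltration works over a much wider range than that. Your flowers are glowing, so you have the confirmation you wanted and there's no need to repeat it.

Note the actual ODs, photograph the flowers while the signal is strong, and make glycerol stocks of both clones if you haven't already.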